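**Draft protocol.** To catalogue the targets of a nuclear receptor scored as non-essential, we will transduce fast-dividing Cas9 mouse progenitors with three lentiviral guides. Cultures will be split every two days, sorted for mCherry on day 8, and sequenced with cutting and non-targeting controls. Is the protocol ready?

**Comments.** Nothing is measured between the intervention and the endpoint, and turnover can wipe out a signal in such a gap. Resting yeast living on labelled formate can gain metabolite label and then lose it, probably as starvation releases old carbon.

Your knockouts could similarly be diluted by functional cells, or could compensate, making the receptor seem idle. Despite sorting and a non-essential score, widespread changes on days 3–5 can vanish by about day 7. This varies between laboratories, so build in a check.

1. Move the main harvest to day 4, reserving day 2 for essential genes.
2. Keep day 8 for comparison, with controls at both times.
3. Measure frameshifts and protein loss at each.
4. Withhold judgement on a late null until the early data are in.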